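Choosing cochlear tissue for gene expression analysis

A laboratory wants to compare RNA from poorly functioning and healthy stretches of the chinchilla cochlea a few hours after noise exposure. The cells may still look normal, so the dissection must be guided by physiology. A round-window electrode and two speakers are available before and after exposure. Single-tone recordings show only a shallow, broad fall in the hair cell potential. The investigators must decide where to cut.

The dissection requires a signal tied to a known place, whereas a single-tone response pools widely scattered cells. Add a 55 dB SPL suppressor to a 30 dB SPL probe, and subtract the complex probe-frequency response from that obtained with the probe alone. This residual represents the cells that the suppressor saturates.

Nearly equal frequencies seem natural, but they select the probe's peak region, where currents largely cancel. At 4 kHz, expect a residual about 18 dB below the whole response, which leaves little room to measure a loss above noise. A suppressor at 2.1 times the probe frequency selects currents that add, and the residual is only about 8 dB down.

Sweep at that ratio before and after exposure, keeping points whose baseline clears noise by 6 dB. Convert the suppressor frequency to position with a chinchilla cochlear map. A loss with a 2.5-kHz probe implicates the 5.25-kHz place, and using the probe frequency would misplace the cut by about an octave. Validation is limited and excludes apical damage, so confirm the location with compound action potential thresholds.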